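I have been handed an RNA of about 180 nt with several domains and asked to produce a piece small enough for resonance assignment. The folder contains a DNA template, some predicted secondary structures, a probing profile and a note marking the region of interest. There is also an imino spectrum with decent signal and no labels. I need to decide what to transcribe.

My instinct is to cut at the drawn helices until something breaks. But those drawings may invent a stem or omit one, even with probing behind them. And a break would only condemn that particular pair of ends. Half a helix left dangling can steal a partner from the core, so cutting further might cure the problem. I must plan to go below my failures.

First I need a full-length 1D reference. I will try 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K, since mild acidity helps reveal noncanonical signals. Every sample gets the same conditions.

Next I will take 10, 20, 30 and 40 nt off both ends at once, going on until I reach the marked region. Anything added for transcription counts as part of the molecule.

Each spectrum gets two columns, peaks gained and peaks lost. Even one clear gain is a warning. I can afford to lose flank signals but not core ones, and for now a peak is core if any shorter piece shows it at its full-length position.

Then I will mix the existing primers to get lopsided fragments in 10-nt steps, including some shorter than the failures, and watch for native peaks coming back.

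Suppose a longer piece has extra peaks and its shorter neighbour lacks some. The answer could lie between these two bad samples. I will hold one end still and grow the shorter piece nucleotide by nucleotide, then try trimming its other end. Jumps of two or three could skip the only good boundary.

The winner is the shortest with a complete core and no additions. I will overlay its imino NOESY on the parent's, test activity if possible, and only then assign using models that fit the observed noncanonical pairs.

This approach rests on one RNA without magnesium, finely scanned only at its 3′ end, so mine may prove more forgiving. Matching iminos also will not prove identical tertiary structure.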